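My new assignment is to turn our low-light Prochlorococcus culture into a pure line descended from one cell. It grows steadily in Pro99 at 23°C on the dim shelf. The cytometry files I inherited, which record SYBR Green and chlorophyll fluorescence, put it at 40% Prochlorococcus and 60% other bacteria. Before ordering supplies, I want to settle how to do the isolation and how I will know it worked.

The support that heterotrophs give Prochlorococcus is chemical, so it can cross a membrane that stops cells. That lets me keep helpers nearby without picking them. Liquid dilution would lose their support, while pour plates would probably let contaminants swim to my colonies.

First, 60% heterotrophs is too many. I will passage during exponential growth until they are under 50%, ideally under 10%. With λ cyanobacteria per spot and r independently dispersed heterotrophs per cyanobacterium, a fraction exp(−λr) of spots starts clean.

I will grow Alteromonas to mid-exponential phase in marine broth and boil 0.3% low-melting-point agarose in sterile seawater. Pro99 nutrients, 1 mM fresh sodium sulfite and 6 mM sodium bicarbonate go in at 45°C, followed by 100,000 helpers/mL at 35°C. Each dish gets 15–20 mL and at least ten minutes to cool.

Dilutions of 500, 250 and 125 cells/mL give λ values of 5, 2.5 and 1.25 per 10 µL. At the last moment, I will lay down a 47 mm, 0.2 µm polyethersulfone filter and add twelve spots. They must dry completely, taking 30–60 minutes under laminar flow, or contaminants can still swim and multiply.

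The sealed plates will sit upright on the usual shelf, away from bottom heat that causes condensation. Separate undiluted spots and pour plates are my controls. Dense spots should appear within two weeks and single colonies in four to six.

Counts averaging λ, with exp(−λ) of spots empty, would support single-cell origin. A large shortfall would leave me unsure.

I will pick many separate colonies from the sparsest spots into 200 µL of medium, then test 20 µL in 180 µL of marine broth. Clouding within three days disqualifies a clone. I will check the others for stained cells lacking chlorophyll, repeat after scale-up, and replate contaminated ones.

Prochlorococcus strains may well fail here. If only controls grow, I will switch helpers. If pour plates fail too, I may need liquid dilution with helpers that I remove later.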